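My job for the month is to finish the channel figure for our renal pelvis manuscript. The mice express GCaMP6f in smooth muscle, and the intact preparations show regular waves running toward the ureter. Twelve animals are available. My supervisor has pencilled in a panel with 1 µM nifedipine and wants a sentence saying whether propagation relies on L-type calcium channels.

Waves in this tissue can respond in opposite ways to drugs of the same class: 1 µM isradipine can erase them while 1 µM nicardipine spares their rate and reach. Nifedipine can go either way, so that panel would settle little. Survival might reflect the lower sensitivity of Cav1.3, and disappearance might involve T-type block. Neither idea has been directly tested.

I'll spend the twelve mice on a pilot, three each for nicardipine, isradipine, the T-type inhibitor TTA-A2 and timed vehicle. Concentrations will rise tenfold from 1 nM through 10 µM, each given ten minutes to act before five minutes of imaging.

From space-time maps, I'll score propagation as 100 × wave distance / longest distance in that recording, keeping the short waves, then average by animal. I also want proximal and distal frequencies, plus wall motion.

My sentence can claim support for L-type dependence if both dihydropyridines work below 1 µM. An isradipine-only effect gets named as such, with Cav1.3 and T-type block both listed as candidates. TTA-A2 will show whether T-type channels contribute, but naming isradipine's target would take mutants.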